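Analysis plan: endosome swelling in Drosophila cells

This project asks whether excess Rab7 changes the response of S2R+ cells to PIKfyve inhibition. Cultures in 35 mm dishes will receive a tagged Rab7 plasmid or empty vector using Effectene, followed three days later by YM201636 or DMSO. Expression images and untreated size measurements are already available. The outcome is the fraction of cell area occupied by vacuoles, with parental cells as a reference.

A quick comparison could credit Rab7 with a difference that comes from unequal dissolved drug. YM201636 can precipitate on meeting transfection reagent, and a direct medium exchange leaves a variable amount of that reagent behind.

Dishes will therefore enter the analysis only if they received at least three washes immediately before dosing. Each wash will consist of adding about 2 mL of drug-free complete medium at culture temperature, rocking, and aspirating, with the cells kept wet. Parental and vehicle dishes will be handled identically. Inhibitor will be diluted in unused medium, and dose and duration will first be established in washed S2R+ cells.

Delivery will be assessed before the Rab7 comparison. We will inspect for particles after dosing and before imaging, against transfected vehicle dishes, and compare mock-transfected with parental cells given the same drug medium. Precipitate or a reduced mock response will trigger a repeat with additional washes. The mere presence of vacuoles will not count as proof of full dosing. These checks are needed because the warning comes from bench experience, and the range of reagents affected is unknown.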